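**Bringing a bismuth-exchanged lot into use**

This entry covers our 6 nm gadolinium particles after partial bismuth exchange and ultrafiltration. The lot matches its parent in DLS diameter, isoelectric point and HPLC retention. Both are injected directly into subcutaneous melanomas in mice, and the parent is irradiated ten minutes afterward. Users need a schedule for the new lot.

1. Confirm the route. After intravenous dosing, an unnoticed size shift near the renal threshold can delay blood clearance, calling for Taylor dispersion sizing and a fresh time course. These particles go straight into the tumor, so the interval does not depend on the kidneys clearing the blood.
2. Assay the stock's metal content and inject the usual volume at the usual rate, so that tumor loading is comparable.
3. Irradiate at ten minutes as before, because common timing keeps the two lots comparable.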